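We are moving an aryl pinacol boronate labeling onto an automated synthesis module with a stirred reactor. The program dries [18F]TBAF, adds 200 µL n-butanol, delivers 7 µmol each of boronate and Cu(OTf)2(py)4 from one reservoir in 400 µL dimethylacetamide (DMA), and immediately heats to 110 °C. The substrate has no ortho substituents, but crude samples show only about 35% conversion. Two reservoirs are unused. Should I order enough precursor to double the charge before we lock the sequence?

Use a spare reservoir before placing that order. Delivering copper and boronate together denies the copper any time with fluoride first, which can cost about half your conversion at this loading. Reprogram the module as follows.

1. Load 7 µmol of copper complex in 100 µL DMA into one reservoir and 7 µmol of boronate in 300 µL DMA into another. Check that these small volumes transfer fully.
2. After drying, cool the reactor to room temperature and dissolve the fluoride in the n-butanol.
3. Deliver the copper alone and stir for 5 minutes with the heater off. This is the change that matters most.
4. Deliver the boronate, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.

Early formation of a copper–fluoride complex is the suggested explanation, but it is unproven, and support for the effect is limited. Run both programs in replicate on your module, comparing conversion and final product activity. If the new sequence wins, settle the precursor charge with that sequence in place.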